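Transfection is meant to make cells produce a protein of your choosing. Give a plasmid to primary cells from a blood vessel, though, and you often get very little. They probably recognise the incoming DNA as a threat, and their alarm response curbs the gene.

A patch pipette is meant to listen to a neuron. But in culture, its approach sets off a spreading rise in calcium, and nearby cells that respond stay unusually excitable for minutes. Both techniques stimulate the cells before the experiment proper begins.

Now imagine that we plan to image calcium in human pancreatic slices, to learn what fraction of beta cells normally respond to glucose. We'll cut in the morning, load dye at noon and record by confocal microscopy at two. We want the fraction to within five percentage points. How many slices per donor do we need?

Before you calculate, find our pipette: it's the blade. And our foreign cargo is the dye. If either quiets the cells, we'll label healthy ones unresponsive, and extra slices will only make the wrong fraction more precise.

We know that cutting temporarily reduces glucose-stimulated insulin secretion in these slices, probably through stress. Unlike the neurons, they don't seem to recover even within a few hours, so secretion baselines are taken after about 24 hours in well-oxygenated culture. Whether calcium responses suffer too needs checking. Image some slices fresh, and their neighbours after a day on gas-permeable dishes at 30 °C, loading dye identically. If resting raises the fraction, calculate your sample size from rested slices.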